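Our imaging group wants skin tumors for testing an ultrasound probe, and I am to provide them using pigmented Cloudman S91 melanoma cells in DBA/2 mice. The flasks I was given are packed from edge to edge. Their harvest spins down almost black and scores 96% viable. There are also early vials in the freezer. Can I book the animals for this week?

I should wait, because viability says little about tumor-forming ability. In B16F10, a black pellet signals crowded, dendritic cells that establish worse than gray or white ones, and these flasks are certainly crowded. I will start from a frozen vial and keep every passage under 80% confluence. That color rule rests on one laboratory's experience with another line, however, and S91 may be dark even when sparse. I will use a low-density pellet as my reference and track shade against tumor diameter before letting color alone disqualify future batches.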